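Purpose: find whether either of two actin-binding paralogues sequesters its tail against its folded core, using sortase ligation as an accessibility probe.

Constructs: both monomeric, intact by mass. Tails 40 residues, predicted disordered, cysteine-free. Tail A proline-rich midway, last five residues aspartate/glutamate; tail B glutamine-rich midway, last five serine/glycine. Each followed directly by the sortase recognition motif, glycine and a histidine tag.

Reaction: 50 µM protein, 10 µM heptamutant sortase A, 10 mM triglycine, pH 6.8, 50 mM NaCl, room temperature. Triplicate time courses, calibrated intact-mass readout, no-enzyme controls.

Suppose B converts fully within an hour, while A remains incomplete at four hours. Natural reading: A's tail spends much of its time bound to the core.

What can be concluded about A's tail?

A reacts more slowly, and I need to know whether anything besides the core could cause that. Both proteins are monomeric and intact, which removes oligomerisation and missing motifs. The tails can't form disulphides. Calibration covers unequal ionisation, and the no-enzyme controls cover spontaneous cleavage.

Triglycine is in 200-fold excess, so hydrolysis and religation of the released tag should be minor. The heptamutant doesn't need calcium, so A's carboxylates can't be starving it of metal. The prolines are midway along a 40-residue tail, probably too distant to obstruct the enzyme directly.

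The last five residues are harder to dismiss. I am treating the recognition motif as an identical reporter in both proteins, but in A it directly follows five negative charges, and in B a flexible, neutral stretch. Sortase has its own charged surface and must dock right beside those residues. At 50 mM NaCl the screening length is a little over a nanometre, so they could alter binding or turnover even on a fully exposed tail.

The histidine tag isn't necessarily a bystander either. At pH 6.8 it should carry some positive charge, and only the motif and a glycine separate it from A's acidic patch. It could fold back and hold the motif in a poorly recognised loop. B offers it no such partner. That would be real occlusion with no involvement of the core.

Could these effects be large enough? The timings suggest a rate difference of at least severalfold, but even tenfold needs only about 1.4 kcal/mol, within reach of a few charge interactions. I don't know that either effect occurs, and the acidic end could equally bind a basic patch on the core. All three would give these time courses. Raising the salt wouldn't separate them, since it could weaken all three.

What would separate them is removing the core while keeping each full tail, motif and tag, under the same conditions. If free tail A is just as slow, the cause lies in the tail. If it speeds up substantially more than B does, hindrance by the core gains support.

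For now, I can conclude only that A is the poorer sortase substrate in this buffer. Sequestration remains unestablished until I have that tail-only comparison.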